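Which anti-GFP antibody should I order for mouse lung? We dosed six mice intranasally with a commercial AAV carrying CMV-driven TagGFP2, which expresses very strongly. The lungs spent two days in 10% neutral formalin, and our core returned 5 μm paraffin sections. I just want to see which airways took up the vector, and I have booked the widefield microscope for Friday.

Image an unstained section before ordering anything. Abundant TagGFP2 can stay visible after embedding, whereas immunostaining takes two days and its heat retrieval may destroy that signal.

Just melt the wax at 60°C, then use xylene twice, 95% ethanol, 75% ethanol and water, for 3 minutes each. Mount in aqueous DAPI antifade and promptly image through FITC filters. Look for cells clearly brighter than reporter-negative lung at identical settings.

Labs report mixed results even with strong expression, so check yours by immunostaining an adjacent section, especially if the signal is faint or missing.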